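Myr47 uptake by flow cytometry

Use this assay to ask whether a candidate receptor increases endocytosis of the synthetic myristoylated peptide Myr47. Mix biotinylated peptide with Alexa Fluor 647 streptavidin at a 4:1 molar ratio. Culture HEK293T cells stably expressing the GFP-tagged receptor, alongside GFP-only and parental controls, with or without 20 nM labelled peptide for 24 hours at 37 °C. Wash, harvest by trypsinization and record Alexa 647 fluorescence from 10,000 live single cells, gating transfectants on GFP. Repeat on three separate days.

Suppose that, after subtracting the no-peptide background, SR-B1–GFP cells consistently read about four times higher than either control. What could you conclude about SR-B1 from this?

I am measuring Alexa 647 that stays with a cell after washing and trypsinization, so my first question is whether it is inside. SR-B1 can hold lipid-bearing ligands at the surface, and a complex with up to four myristoyl chains could cling well. However, surface material would have to survive both treatments and outweigh a full day's accumulation of a stable dye in endosomes and lysosomes. It may contribute, but it is unlikely to explain the whole increase. SR-B1's non-endocytic lipid transfer also would not carry a streptavidin molecule across the membrane.

Next I ask whether the peptide is responsible, since the dye is on streptavidin and the no-peptide background does not test that carrier. SR-B1 would have to recognize labelled streptavidin itself or raise general fluid uptake severalfold. At such a low concentration, capture through the lipopeptide seems much likelier, and biotin-blocked fluorescent streptavidin alone would settle it. The GFP-only cells already argue against GFP or stable transfection as the cause.

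Finally, if the medium contains serum, the myristoyl groups could associate with lipoproteins, which SR-B1 binds. That is plausible enough to limit any claim of direct recognition, although the uptake would still be promoted by SR-B1.

I would conclude that SR-B1 expression increases accumulation of the Myr47–streptavidin complex about fourfold in HEK293T cells, most likely through increased endocytic uptake. That figure describes net accumulation over 24 hours, so I would not call it an endocytosis rate or assume it holds for free monomeric peptide. To firm up the mechanism, I would add the streptavidin-only control, confirm internal puncta by confocal imaging, and compare short incubations at 4 °C and 37 °C, with and without lipoproteins.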